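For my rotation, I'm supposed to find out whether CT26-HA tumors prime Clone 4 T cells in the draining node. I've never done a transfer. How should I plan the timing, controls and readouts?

Transfer dye-labeled naive Clone 4 cells into mice with established tumors, and look for division in the draining node three days later.

Inject 5 × 10^5 CT26-HA cells subcutaneously into the flank of BALB/c mice. At days 7 to 10, when tumors are about 5 mm, purify CD8s from a sex-matched Thy1.1 Clone 4 donor by negative selection. Label with 5 µM CellTrace Violet for 20 minutes at 37°C, quench, wash and give 1 × 10^6 intravenously. Practice tail veins beforehand, since missed injections are the usual beginner's problem.

Use four or five mice each with CT26-HA and parental CT26, which tests antigen specificity. Add two tumor-free mice to define the undivided peak, and two given HA peptide plus poly(I:C) to prove the cells can respond.

Harvest the draining inguinal node, the opposite node and spleen separately. Gate live CD8 and Thy1.1 positive cells, and measure dye dilution, CD44, CD69 and absolute numbers. Restimulate some for five hours with 1 µg/mL HA peptide and brefeldin A, then stain intracellularly for IFNγ, because tumors can drive division without effector function.

Division concentrated in the HA tumor's draining node indicates priming. If only the peptide control divides, check the line's HA expression and try harvesting on day 5. If you find no donor cells anywhere, suspect the injection or congenic staining.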